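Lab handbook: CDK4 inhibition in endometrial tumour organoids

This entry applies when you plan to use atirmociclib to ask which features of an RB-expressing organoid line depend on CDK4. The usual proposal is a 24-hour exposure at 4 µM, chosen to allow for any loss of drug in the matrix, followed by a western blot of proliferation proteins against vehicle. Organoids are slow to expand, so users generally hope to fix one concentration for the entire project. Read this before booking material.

Set aside enough organoids for one dose series before committing to a concentration. In RB-proficient prostate cancer cells, several E2F-regulated proteins that atirmociclib suppresses at lower doses partly reappear at 4 µM. My own suspicion is that the drug reaches other CDKs there and shifts cells towards G2/M, where cyclin B1 is plentiful. Our organoids need not behave the same way, so test each line.

1. Treat triplicate wells for 24 hours with vehicle and 0.125, 0.5, 2 and 4 µM drug. Protect this step if material is short. A top-dose band can be weaker than vehicle and still stronger than the band at a lower dose.
2. Include an RB-deficient line. Growth inhibition there points to an effect outside the CDK4–RB pathway.
3. Run a parallel series with a more selective inhibitor, such as AU2-94. This helps to separate the consequences of inhibiting CDK4 from peculiarities of atirmociclib.
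4. Release the organoids from the matrix and split each sample, so that protein and cell-cycle results describe the same population.
5. Blot one portion for phospho-RB, cyclin B1, FOXM1 and TK1. Use all four, since an upturn need not involve every marker.
6. Dissociate, fix and stain the other portion for DNA, excluding doublets. This distinguishes G1 arrest from G2/M accumulation. A reassuring profile does not excuse skipping the blot, as proteins can recover without a plain G2/M shift.
7. Measure growth in sister wells at each dose, including the RB-deficient line, so that the controls apply to the concentration you choose.
8. Plot the individual values. A fit that can only descend would hide a real recovery as scatter.
9. Choose the project dose. Approve 4 µM when markers stay down, G2/M is not increased and RB-deficient growth is normal. Otherwise, enter in the line's record a lower dose that suppresses the markers and produces G1 arrest, and use that.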